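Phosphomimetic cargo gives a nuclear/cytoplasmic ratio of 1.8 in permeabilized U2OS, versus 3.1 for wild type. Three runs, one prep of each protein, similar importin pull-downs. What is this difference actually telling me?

It tells you that this prep accumulates less, which fits reduced import but doesn't yet establish it. Three runs with one prep each cannot separate the mutation from the preparation. I'd consider these in order:

1. The mutation really slows import. Pull-downs near saturation easily miss severalfold affinity changes, so titrate the binding and compare initial import rates at 2, 5, 10 and 20 minutes.
2. The preps differ. Aggregation, clipping or free dye could each produce this gap. Check both by SDS-PAGE and gel filtration, then repeat with a fresh pair purified side by side.
3. Retention or export has changed. Similar initial rates with different plateaus would point here. If you use cytosol, try leptomycin B to test for CRM1 export.
4. The mutant sticks more to the cytoplasm. Compare both proteins without transport factors. If either sticks, try blocking with 0.01% Triton X-100 or 1% BSA in both import mixes, checking that your nuclei still exclude a cargo-sized dextran.

Start with your existing images and examine nuclear and cytoplasmic intensities separately. Dimmer nuclei support an accumulation defect, whereas equally bright nuclei with brighter cytoplasm suggest sticking.

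If fresh preps show a lower initial rate, you can say the substitution impairs import. Attributing that to phosphorylation takes an alanine control and ideally phosphorylated wild type, since acidic residues are imperfect mimics.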